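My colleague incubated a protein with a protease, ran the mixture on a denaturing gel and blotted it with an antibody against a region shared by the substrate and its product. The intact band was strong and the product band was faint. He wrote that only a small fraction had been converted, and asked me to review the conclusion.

Most people would first check exposure and normalize loading. Neither reveals whether the antibody detects both forms equally, and a complete shared epitope does not guarantee that it does. He should run a purified digest for both Coomassie staining and blotting, within their linear ranges. For each identified form, stain intensity divided by sequence-calculated mass approximates relative moles, and blot intensity divided by that amount gives its response. He should divide his experimental bands by their own responses before calculating fractions. Evidence on this bias is limited, but his faint product could be plentiful.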